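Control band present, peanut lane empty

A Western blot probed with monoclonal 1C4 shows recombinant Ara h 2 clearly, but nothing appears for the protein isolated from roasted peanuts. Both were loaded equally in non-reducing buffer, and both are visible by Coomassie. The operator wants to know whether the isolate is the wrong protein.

Repeat the blot with reductant before discarding anything. This antibody can need reduction to see the natural protein although it binds the recombinant regardless, so the control has not validated your conditions. Preserving disulfides because an ELISA works is no safeguard. Heat both preparations in SDS buffer at 95 °C for 10 minutes, with and without 75 mM DTT, and run 2 µg of each in separated lanes. Reduced bands around 16–18 kDa support identity. The mechanism is unknown, and other antibodies need their own paired check.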